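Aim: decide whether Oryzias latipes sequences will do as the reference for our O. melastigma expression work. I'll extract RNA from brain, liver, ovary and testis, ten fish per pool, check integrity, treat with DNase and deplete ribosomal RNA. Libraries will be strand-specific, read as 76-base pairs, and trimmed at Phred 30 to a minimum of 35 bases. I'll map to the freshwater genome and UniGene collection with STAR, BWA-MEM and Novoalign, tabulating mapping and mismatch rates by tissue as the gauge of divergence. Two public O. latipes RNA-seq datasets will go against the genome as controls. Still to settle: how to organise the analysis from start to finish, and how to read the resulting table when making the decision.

Consider what a transcript goes through on its way to your table. During netting and dissection its abundance may change, and during waits it may fragment, but its sequence stays essentially intact. Your integrity check covers breakage, and Phred 30 bases carry roughly 0.1% error or less, too little to imitate several percent divergence.

At alignment, could software reject it and make similar species look distant? At 1% divergence, a 76-base read averages under one mismatch, which all three aligners tolerate easily. Heavy losses require many differences per read, so a shortfall shared across aligners, with well-mapped controls, reflects real divergence. The most divergent reads drop out, making your mismatch rate a lower bound.

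An unspliced or noncoding transcript also survives ribosomal depletion but may have no UniGene entry. That can lower UniGene mapping appreciably, so let the controlled genome comparison carry the decision.

Your plan is sound. Run quality checks, trim, remove residual ribosomal reads, and process the controls identically at matched read length. Align, then tabulate unique, multiple and unmapped fractions, aligned length, mismatches per aligned base and gene assignment by tissue, aligner and reference. Compare with controls within each aligner, since clipping and splicing rules differ. Mapping near control levels with mismatches around 1% would support using O. latipes. Substantially lower mapping with several percent mismatches across tissues, which I think likelier, means you should use an O. melastigma reference or assemble one from these reads.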